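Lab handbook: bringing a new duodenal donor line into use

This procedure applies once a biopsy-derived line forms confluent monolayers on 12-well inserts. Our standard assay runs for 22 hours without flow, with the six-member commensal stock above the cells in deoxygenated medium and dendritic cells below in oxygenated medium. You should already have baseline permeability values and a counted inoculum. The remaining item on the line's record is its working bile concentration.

1. Assemble the whole assay for the first pilot. Clearing ingredients individually misleads, because hypoxic bile exposure and bacterial overgrowth can each destroy monolayers that stay healthy when bile and bacteria are combined.
2. Prepare inoculated and sterile triplicates at 0, 2, 4 and 8 mM conjugated bile salts, with one part phosphatidylcholine to four parts bile salt. Keep extra sterile 0 and 4 mM wells in air to reveal oxygen dependence.
3. Read live/dead staining and Lucifer Yellow permeability, because dead sheets can look normal by brightfield. Collect cytokines and viability qPCR to track inflammation and growth.
4. Score wells containing both components against sterile, bile-free hypoxic wells, allowing for replicate scatter. Never reject a dose because a single-component control died, since that control is not the condition you will use.
5. Check that damaged wells received live bacteria, because a missed inoculation leaves bile unopposed.
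6. Record the passing dose closest to the fasted 4 mM. Do not halve it untested, as the bacteria may then overgrow.
7. Repeat for every new line or stock, because evidence that protection generalizes is sparse.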